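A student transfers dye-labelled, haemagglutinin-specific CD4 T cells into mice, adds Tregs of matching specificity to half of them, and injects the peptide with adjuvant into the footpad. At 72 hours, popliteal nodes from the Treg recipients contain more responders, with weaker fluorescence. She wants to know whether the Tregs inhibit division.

Repeat the experiment with harvests on days 3, 4 and 5, examining the popliteal node, spleen, footpad and a distant node together. Allow at least three to five mice per group each day.

**Why is her present result inconclusive?** Antigen-specific Tregs seem to detain divided responders, whereas those in controls move on. Her treated nodes could therefore look more active despite suppression. Correcting for precursor numbers cannot recover cells that have gone.

**What should she measure, and what would show inhibition?** She needs absolute responder numbers with Tregs gated out, dye profiles, and Annexin V and viability staining for each site and day. Less dilution and smaller numbers across sites, without increased death, support inhibition. An excess of divided cells confined to the popliteal node suggests retention.

**How secure is that explanation?** The evidence is narrow, and retention is inferred from where cells are found. She can check by giving additional groups, with and without Tregs, daily FTY720 from just before immunization. If divided responders are nearly absent from the spleen and a proliferation deficit remains, exit is unlikely to explain it.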